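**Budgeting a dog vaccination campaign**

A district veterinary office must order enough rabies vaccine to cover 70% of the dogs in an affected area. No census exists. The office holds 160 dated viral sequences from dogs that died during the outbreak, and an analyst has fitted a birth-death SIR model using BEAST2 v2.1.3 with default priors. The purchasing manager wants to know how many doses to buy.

Ordering 0.7 times the fitted population N could buy about five times too much vaccine. These defaults can inflate N while understating per-pair transmission β roughly tenfold. Before ordering, re-estimate both by approximate Bayesian computation: simulate trees, score their resemblance to the dated tree with a tree-shape kernel, and favor parameters that score highly. This usually recovers N and β better, although BEAST2 remains preferable for removal and sampling rates. Because findings vary among laboratories, first measure each method's error on simulated alignments resembling the district's data.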